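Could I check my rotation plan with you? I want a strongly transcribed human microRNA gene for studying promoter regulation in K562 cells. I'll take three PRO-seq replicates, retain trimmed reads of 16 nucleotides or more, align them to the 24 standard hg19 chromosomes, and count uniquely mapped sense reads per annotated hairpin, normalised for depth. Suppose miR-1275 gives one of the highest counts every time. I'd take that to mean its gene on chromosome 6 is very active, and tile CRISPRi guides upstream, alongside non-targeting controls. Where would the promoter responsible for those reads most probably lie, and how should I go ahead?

What enters a PRO-seq library? It captures nascent RNA from all three nuclear polymerases. Polymerase I contributes heavily, including the spacers of the ribosomal precursor.

Where can those reads go during alignment? The 24 standard hg19 chromosomes lack the proper ribosomal DNA arrays. A copy sits on an unplaced contig, which you exclude along with the mitochondrial genome. Many long reads from these sources will simply fail to align. But a read of 16 or 17 bases can match elsewhere by chance. With its real source missing, it gets called unique.

Is miR-1275 a plausible landing place? Its annotated mature sequence is only 17 bases long and rich in G. That makes me wary, since the ribosomal spacers are rich in G and C. A tiny fraction of their reads could dominate a hairpin count. Do replicates or depth normalisation help? No, because the same misassignment would recur each time.

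What would real transcription look like? I'd expect reads of varied lengths running through the hairpin and its flanks, leading back to a start site with a pause peak. Borrowed reads would form a narrow stack of short inserts. A count per hairpin hides that difference. Non-targeting guides wouldn't explain it either, and you could spend the rotation silencing the wrong place.

My best guess is that the responsible promoter is the polymerase I promoter of the ribosomal repeats, on the short arms of chromosomes 13, 14, 15, 21 and 22. I haven't verified the sequence match, and findings on a ribosomal origin for miR-1275 differ between labs, so I'm surer of the mapping risk than of that exact source.

I'd hold the guide order. First I'd realign with a complete ribosomal repeat, the unplaced contigs and mitochondrial DNA included. Then I'd inspect the locus using only reads of at least 25 bases. If broad coverage survives, I'd tile around the start site it leads back to. If it collapses, as I expect, I'd choose another microRNA from the corrected ranking.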